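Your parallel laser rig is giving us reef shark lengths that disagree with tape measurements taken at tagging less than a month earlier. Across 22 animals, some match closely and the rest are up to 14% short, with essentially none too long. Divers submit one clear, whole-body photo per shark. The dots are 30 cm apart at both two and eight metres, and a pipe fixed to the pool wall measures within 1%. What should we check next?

Check whether the sharks were square to the camera and straight. Your tests largely clear the lasers, but a fixed pipe doesn't turn or flex. An angled shark is foreshortened, and about 30 degrees gives your 14% shortfall while still looking like a good whole-body photo.

1. Have someone score the 22 photos for angle and body bend without seeing the errors. If straight, broadside animals match the tape, you have your answer. If not, angle could still be the cause, since it is hard to judge from one still. Film a few tagged sharks and see whether the squarest frames close the gap.
2. Check where the dots land. Dots on a pectoral fin or the near flank are closer than the midline, making the shark read short, especially at close range.
3. Confirm that both methods use the same landmarks. Total length taped with the tail stretched exceeds that of a swimming shark, so compare precaudal or fork length if you have it.

To set an acceptance limit, photograph the pipe at 0, 10, 20 and 30 degrees. At a good distance, expect losses of roughly 0, 1.5, 6 and 13%.

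On future dives, ask for video or bursts of each shark passing broadside. Compare frames across the whole pass, even when the first looks fine, and average the three squarest straight ones. If angle is hard to judge, favour the longest repeatable measurement. Treat existing single photos as minimum lengths, and move to stereo video if broadside passes are rare.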